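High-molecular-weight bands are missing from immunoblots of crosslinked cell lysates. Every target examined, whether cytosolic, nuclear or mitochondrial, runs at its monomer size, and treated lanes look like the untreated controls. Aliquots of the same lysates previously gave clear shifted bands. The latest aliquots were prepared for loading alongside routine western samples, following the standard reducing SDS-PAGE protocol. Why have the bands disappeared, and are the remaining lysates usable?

The sample preparation most likely undid the crosslinks, so the remaining lysates should be fine provided they weren't also heated or reduced. Boiling reverses formaldehyde crosslinks, while DTT or mercaptoethanol cleaves disulfide-containing linkers such as DSP. Either would erase the shifts for every target at once.

Thaw a fresh aliquot and split it. For formaldehyde, incubate one half in sample buffer at room temperature to 37°C for 10 to 15 minutes, and heat the other at 95°C for 20 minutes. For DSP, compare sample buffer with and without reducing agent, checking that your premix doesn't already contain one. Leave empty lanes between them, because reductant diffuses sideways. If the bands return in the gently treated half, you have confirmed both the cause and that the lysates are usable. The aliquots already prepared can't be rescued, but make useful reversed controls.

If the bands stay missing, suspect storage, particularly time spent warm or reductant in the lysis buffer, and try an untouched aliquot from the freezer. If your linker is noncleavable, such as DSS, reversal won't explain it, so check for precipitated material and poor transfer of large species, using a gradient gel and overnight wet transfer. You only need to crosslink fresh cells if those checks fail.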